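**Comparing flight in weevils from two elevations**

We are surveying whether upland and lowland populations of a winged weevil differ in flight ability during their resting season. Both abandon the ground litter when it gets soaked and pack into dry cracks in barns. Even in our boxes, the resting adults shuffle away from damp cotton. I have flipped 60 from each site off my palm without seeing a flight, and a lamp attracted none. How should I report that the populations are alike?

**Best answer**

The telling detail is that they still move away from damp cotton. Dormant insects may disregard both a lamp and a trip through the air while remaining able to fly, so your matching zeros could conceal quite different populations. Wetness is something yours do respond to, and you can arrange for flight to be their way of escaping it.

Make an island from an earthen tile in a plastic tray. Fill the tray to half the tile's height, keep the exposed top wet, and leave open water all the way around. That gap is essential, as otherwise they can just shuffle off again.

Try it before committing to the survey. The technique is supported only qualitatively, in one tropical darkling beetle, and may not transfer to weevils. Take separate dormant batches from each site for flipping and for the island, and accept flight in either as proof of ability. Note how long takeoffs take, then adopt a time limit generously beyond the longest, since none has been established. If your weevils readily paddle across, you may need another stimulus.

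For the survey itself, put roughly 20 randomly gathered adults from one site on the island and wait out the limit. Count those that fly away, those that remain without flying, and those that end up in the water as three outcomes. Give fliers over total tested for each site. Repeat every month until the resting season has ended, holding the limit, water level and hour constant. For a statistical comparison, test one weevil at a time, because neighbors may prompt each other.

Should you get zeros again, verify the island with active weevils when available and try some other way of provoking escape. Certain beetles do break down their flight muscles in diapause, but you would have to dissect to claim that. Even a positive result says nothing about flight range, and a difference between sites could partly reflect willingness to leave.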